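Can turning a stimulus down improve the response? Fruit fly researchers use a heat-triggered gene to make salivary gland nuclei replicate their DNA together. The standard 37 °C pulse delays and scatters the start, probably because heat also interrupts transcription. A pulse two degrees cooler gives a tighter result.

The general point is that a trigger can hinder the very response it sets off, so that the best setting lies below the familiar one.

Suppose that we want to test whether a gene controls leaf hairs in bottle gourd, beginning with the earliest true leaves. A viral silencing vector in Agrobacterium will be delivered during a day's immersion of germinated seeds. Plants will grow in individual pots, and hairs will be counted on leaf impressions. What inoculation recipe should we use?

Here the bacteria are the trigger, their density is the temperature, and the familiar setting is the OD600 of 1.0 used to infiltrate leaves. Flies cannot tell us where a plant's optimum lies, but in soaked bottle gourd that density leaves most seedlings unsilenced, perhaps because it stresses them or rouses their defences. Averaging hair counts over such plants could make an important gene look irrelevant.

For a soak this long, use OD600 0.4, which on present, limited evidence silences about four times as many. Grow the bacteria for about 24 hours at 28 °C, resuspend in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, and dilute. One day of simple soaking can suffice, so begin without wounding, vacuum or antioxidants. Treat empty-vector seeds at the same density, and verify knockdown by RT-qPCR in the leaves whose hairs are counted.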